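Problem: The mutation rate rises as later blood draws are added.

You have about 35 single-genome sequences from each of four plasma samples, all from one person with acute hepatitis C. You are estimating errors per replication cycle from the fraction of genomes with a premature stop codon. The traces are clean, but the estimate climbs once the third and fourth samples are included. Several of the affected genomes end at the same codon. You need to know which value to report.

Likely cause: One mutation is being counted repeatedly. Genomes with stops can persist, probably by borrowing proteins from intact genomes in the same cell. At this depth, ordinary polymerase errors almost never produce matching stops independently.

Fix: Screen for host editing first, and analyse any edited target sites separately, merging their repeats only with evidence of common descent. For the other sites, pool all four samples and count each combination of position and substitution once, giving N. Report μ = 3N/T, where T totals the possible stop-creating substitutions across every sequenced genome, including identical ones.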